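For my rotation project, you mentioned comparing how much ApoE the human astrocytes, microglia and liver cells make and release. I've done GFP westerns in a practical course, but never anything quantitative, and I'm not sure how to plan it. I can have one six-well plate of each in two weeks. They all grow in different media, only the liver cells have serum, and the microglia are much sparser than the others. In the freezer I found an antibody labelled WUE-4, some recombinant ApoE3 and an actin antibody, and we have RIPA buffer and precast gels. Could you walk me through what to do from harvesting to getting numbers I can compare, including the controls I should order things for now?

I'd blot neuraminidase-treated lysate and medium against a recombinant ApoE3 standard curve. WUE-4 recognises human ApoE but under-detects sialylated forms. Secreted ApoE is often more sialylated, and cell types may differ, so undigested samples can skew both comparisons.

- Wash three wells per type and add 1 ml of their serum-free medium for 24 hours.
- Collect the medium, spin out debris, and lyse washed cells in 100 µl 1% Triton X-100 buffer with protease inhibitors (50 µl for microglia). RIPA's SDS can inactivate neuraminidase. Measure protein by BCA.
- Incubate equal aliquots with and without neuraminidase for an hour at 37°C.
- Run pairs of 10 µg lysate and 20 µl medium, reduced, beside roughly 0.5 to 20 ng standards. Pilot with spare wells, concentrating faint media and checking that upper bands collapse and more enzyme adds no signal.
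- Quantify unsaturated, digested bands within the curve, reporting total cellular and secreted ApoE per mg of cell protein to correct for density.

Order broad-specificity neuraminidase, Triton, BCA reagents, inhibitors, anti-mouse secondary, 10 kDa concentrators and a total protein stain, since actin varies between cell types. Include cell-free medium blanks, an enzyme-only lane and, ideally, APOE knockout lysate. One plate gives only technical replicates, so request two more cultures.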